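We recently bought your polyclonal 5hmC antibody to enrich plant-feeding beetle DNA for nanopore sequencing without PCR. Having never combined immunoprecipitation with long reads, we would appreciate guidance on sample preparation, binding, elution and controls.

Start with a small pilot, because yield is the main obstacle. Insect 5hmC is usually scarce, and immunoprecipitation generally works best on denatured DNA, whereas nanopore ligation needs duplex ends.

1. Confirm that 5hmC is present, ideally by LC-MS/MS. Remove the guts before extraction to limit plant and microbial DNA.
2. Shear RNase-treated DNA to 3 to 5 kb, since longer fragments add background. Reserve some as input.
3. Try 5 µg DNA with 2 to 5 µg antibody overnight at 4°C in 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton X-100. Compare native and heat-denatured DNA.
4. Capture on protein A/G beads for two hours and wash gently three times.
5. Elute with proteinase K at 50°C for two hours, bead purify and quantify. Expect to pool reactions to reach your library kit's input.
6. Include IgG and unmodified, methylated and hydroxymethylated spike-ins, measuring recovery by qPCR. In native DNA, a polyclonal may largely miss 5hmC at CpGs whose other strand is unmodified, so check your lot with matched duplex spike-ins carrying C, 5mC or 5hmC on that strand. Amplified beetle DNA provides a modification-free control for false calls.

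If native DNA enriches well for all three pairings, proceed to ligation. Otherwise use denatured DNA, which removes the partner strand's influence, and synthesise a second strand after elution, remembering that only the original carries modifications. Should recovery remain poor, chemical capture after glucosylation suits duplex DNA, although the tag disrupts standard modification calling. For known loci, adaptive sampling avoids the pull-down altogether.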